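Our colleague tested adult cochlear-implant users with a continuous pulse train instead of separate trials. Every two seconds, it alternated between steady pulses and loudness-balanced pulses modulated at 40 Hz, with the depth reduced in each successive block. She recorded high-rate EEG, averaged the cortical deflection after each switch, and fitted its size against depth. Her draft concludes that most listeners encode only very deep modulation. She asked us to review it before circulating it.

That conclusion does not follow. The change response usually vanishes below full depth while encoding continues, so her fit yields inflated or indeterminate thresholds. She should test the 40-Hz steady-state response within the modulated stretches.

First she must interpolate across pulse artifacts, which can mimic it, and record full-depth modulation at 34, 37, 40 and 43 Hz. The slope of unwrapped phase lag in degrees against frequency, divided by 360, should be 0.03–0.05 seconds. Near zero means artifact. For listeners who pass, the shallowest significant depth bounds the encoding threshold from above.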